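When success has several requirements, a test of the easiest will make it seem too common. Consider breathable silicone membranes, spun as liquid threads within a soluble casing. With zinc oxide in the casing, the fibers look normal, but the cured, washed mat can be almost airtight, possibly because the particles hinder curing.

Similarly, a Pseudomonas mutant lacking a chromosome partition protein can regain normal-looking amounts from an added gene and go on producing cells without chromosomes. The reason is unknown. In each case, a reassuring observation leaves the function itself untested.

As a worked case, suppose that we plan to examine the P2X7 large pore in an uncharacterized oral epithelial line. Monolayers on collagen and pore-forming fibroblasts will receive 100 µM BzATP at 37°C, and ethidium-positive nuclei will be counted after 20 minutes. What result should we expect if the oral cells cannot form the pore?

It is tempting to predict dark nuclei, but that assumes the easy requirement fails whenever the hard one does. Admitting a small dye is comparable to having the right shape or protein level, and admitting a large one to passing air or sorting chromosomes. The cells might stain well and be misclassified. One corneal line matches fibroblasts for ethidium while excluding the larger TO-PRO-3. Whether oral cells do so must be measured.

Since ethidium cannot decide the matter, add parallel TO-PRO-3 wells, with vehicle and selective antagonist controls. Image throughout the 20 minutes and compare onset times. A canonical pore should give antagonist-sensitive entry of both dyes. If the oral cells admit only ethidium while fibroblasts admit both, report no detectable large pore under these conditions.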